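After DNA damage, the yeast kinase Chk1 gains phosphate and runs as a slower band on a gel. A weakly phosphorylated mutant may show no such band, even beside a clear wild-type control, until it is enriched and probed with an antibody against the modified site.

The enzyme UltraID tags nearby proteins with biotin within minutes in cell lines. In primary T cells that recipe can give a blank, although more biotin and longer incubation produce labelling. In both cases, the positive control proves only that a strong response is visible.

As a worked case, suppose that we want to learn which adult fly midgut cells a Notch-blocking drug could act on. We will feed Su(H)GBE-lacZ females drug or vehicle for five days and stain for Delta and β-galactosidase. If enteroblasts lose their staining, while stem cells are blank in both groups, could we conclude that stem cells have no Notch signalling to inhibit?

This claim of absence rests on a control from a stronger responder, leaving weaker activity untested. Enteroblasts stand where wild-type Chk1 and the cell lines stood, while stem cells fall below detection. We would wrongly exclude them as possible drug targets.

Stem cells have low baseline Notch activity that this reporter misses. As with Chk1, the solution is better detection. Repeat the feeding with E(spl)mβ-lacZ, which labels Delta-positive stem cells faintly and enteroblasts strongly. Include reporter-free guts, and confirm that up to a week of adult-restricted Notch RNAi abolishes the faint signal. Then compare drug-treated stem cells with the vehicle and knockdown levels, allowing for stable β-galactosidase to linger after transcription stops.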